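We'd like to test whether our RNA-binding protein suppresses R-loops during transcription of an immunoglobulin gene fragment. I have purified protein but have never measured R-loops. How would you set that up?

I'd use in vitro transcription followed by a gel shift, with RNase H sensitivity identifying the R-loops.

1. Clone the fragment, ideally a switch region, behind a T7 promoter so that the RNA is G-rich. The reverse orientation is your negative control. Start with supercoiled plasmid, which favours R-loops.
2. Transcribe 500 ng in 20 µl with 0.5 mM each NTP for 20 minutes at 37 °C. Establish a partial shift before testing protein.
3. Add your protein before the polymerase, from about 10 nM to 2 µM, keeping storage buffer constant. Include an irrelevant protein or, better, an RNA-binding mutant.
4. Stop by heating at 65 °C for 10 minutes and split each sample. Give one half 2 to 5 units of RNase H for 30 minutes at 37 °C.
5. Trim free RNA with RNase A in 0.5 M NaCl, which spares hybrids, then treat with proteinase K.
6. Run on 1% agarose without stain, post-stain and quantify the RNase H-sensitive shifted fraction.

If some shift survives, run a digestion time course before excluding it from your count. R-loops whose displaced strand folds into a G-quadruplex can partly resist RNase H, though this varies with template and enzyme and may not apply to your plasmid.

Measure RNA yield before the RNase treatments and check your protein for nuclease activity, since either less transcription or contamination can mimic suppression. Adding protein after transcription distinguishes prevention from removal. If the shift is too smeary, use an S9.6 dot blot with RNase H controls.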